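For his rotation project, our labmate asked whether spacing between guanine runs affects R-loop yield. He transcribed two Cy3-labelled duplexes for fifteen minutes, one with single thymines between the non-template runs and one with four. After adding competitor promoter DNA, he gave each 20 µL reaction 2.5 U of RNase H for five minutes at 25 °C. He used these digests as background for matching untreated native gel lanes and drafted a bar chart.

Those digests are not safe blanks. Single-thymine loops favour a very stable G-quadruplex, and the faster-running R-loop that contains it tends to be both abundant and resistant under his conditions. Treating it as background could hide the very spacing effect he is looking for.

Each bar should instead show the faster and slower bands combined, as a percentage of total Cy3 signal in the untreated lane. Stacking the two species would display their proportions at fifteen minutes. The digests belong in another panel, showing resistance as the faster band's lane fraction after treatment divided by its fraction before.

Before labelling the bars as R-loops, he should confirm that transcription with ITP and GMP in place of GTP yields neither band, and that 7-deaza-GTP with GMP loses only the slower. He also needs a prefolded, untranscribed quadruplex marker. A band running with it cannot be counted without more evidence.

His enzyme may behave differently, as experience across labs is uneven. Timed digests of both constructs at 25 and 37 °C, run beside the marker, will tell him.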